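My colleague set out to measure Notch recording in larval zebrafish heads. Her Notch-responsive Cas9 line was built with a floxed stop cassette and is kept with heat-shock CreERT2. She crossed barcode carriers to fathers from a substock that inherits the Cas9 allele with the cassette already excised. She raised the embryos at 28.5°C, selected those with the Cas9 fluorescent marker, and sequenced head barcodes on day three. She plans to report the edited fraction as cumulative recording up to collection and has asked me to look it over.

Her plan is sound. Induction becomes a concern when each cell must remove its own stop cassette using heat-induced CreERT2. A shock seems to recombine only a small share of cells, so one or a few shocks can badly understate signaling. Such embryos need an early shock and then sixteen short thermocycler pulses with 4-hydroxytamoxifen present throughout.

These larvae inherited an allele that was already excised. Cas9 has been available to the Notch-responsive promoter in every cell from the start, and neither heat nor drug has anything left to unlock. Raising them at normal temperature was correct.

She should go ahead and divide edited barcodes by mapped barcodes for each head, summarize across larvae, and list the unmappable fraction alongside. The usual controls apply. Siblings lacking Cas9 establish background, and tissue where the promoter is largely silent should show little editing. Sustained Notch inhibition can test specificity. Her description of the result as cumulative is also appropriate, since this cross has no experimenter-controlled start to recording.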